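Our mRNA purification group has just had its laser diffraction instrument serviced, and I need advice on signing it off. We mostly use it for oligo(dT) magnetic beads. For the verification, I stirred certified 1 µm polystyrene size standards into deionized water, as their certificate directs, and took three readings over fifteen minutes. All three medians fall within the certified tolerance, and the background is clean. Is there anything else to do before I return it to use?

Go ahead and sign it off. Water becomes an unreliable single-particle reference when the sample is RNA-loaded oligo(dT) beads, which can clump within minutes, probably through their RNA. Your sample is a polystyrene standard that carries no RNA and is certified for measurement in water, so that concern does not apply. Average the three medians, check their spread against your usual repeatability limit, and log them with the background, optical settings and standard's lot number. The verification needs no change of liquid or extra treatment.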